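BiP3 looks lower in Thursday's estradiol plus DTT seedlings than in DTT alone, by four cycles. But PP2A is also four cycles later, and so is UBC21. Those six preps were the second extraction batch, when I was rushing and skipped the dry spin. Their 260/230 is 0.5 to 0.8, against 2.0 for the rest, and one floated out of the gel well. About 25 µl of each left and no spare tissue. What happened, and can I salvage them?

Your preps almost certainly carry wash ethanol, which explains the floating, and guanidine salt, which explains the low 260/230. Both inhibit reverse transcription, and the RNA is probably salvageable. Since all three genes shifted equally, there is no evidence yet that BiP3 changed.

Reprecipitate them, trying one first:

- Bring it to 100 µl with RNase-free water, then add 10 µl of 3 M sodium acetate (pH 5.2), 20 µg glycogen and 275 µl ethanol.
- Leave overnight at −20 °C and spin at full speed for 30 minutes at 4 °C.
- Wash twice with 75% ethanol, respin, remove the last drops and air-dry for five minutes.
- Dissolve in 15 µl and requantify, ideally by Qubit.

A cleanup column with the dry spin is just as good, and faster. Afterwards, remake cDNA from both batches together with equal input. The references should agree within about a cycle, which matters more than the ratio.

If they stay late, run some cleaned RNA on a gel. Smeared rRNA means degradation, so regrow. If it is intact, use fivefold less RNA per reaction to dilute any remaining inhibitor. Diluting the old cDNA cannot repair a poor reverse transcription.

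Next time, spread treatments across extraction batches so a bad batch cannot mimic an effect.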